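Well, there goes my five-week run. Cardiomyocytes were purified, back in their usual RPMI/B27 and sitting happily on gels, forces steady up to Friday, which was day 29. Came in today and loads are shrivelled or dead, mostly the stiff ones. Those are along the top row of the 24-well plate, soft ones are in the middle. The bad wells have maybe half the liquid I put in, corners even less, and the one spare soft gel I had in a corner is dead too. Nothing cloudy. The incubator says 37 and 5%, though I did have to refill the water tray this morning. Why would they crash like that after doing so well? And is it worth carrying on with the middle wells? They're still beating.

That's almost certainly evaporation, and rotten luck so late in a run. The tray probably ran dry over the weekend, which the temperature and CO2 readings wouldn't show. Losing half the water roughly doubles the osmolality, easily enough to shrivel and kill healthy cells. Edge wells dry fastest, and your dead soft gel in the corner points to position as the reason the stiff ones suffered.

Yes, carry on with the middle wells, but measure what's left in them before feeding, and save some medium if you can borrow an osmometer. If they've lost less than about 10%, just feed as usual. If it's more, bring them back gradually with two or three half changes of warm medium over a few hours, since a sudden drop in osmolality is another shock. Do the same for any edge wells still beating.

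Give them two or three days, then compare the same cells with Friday's measurements. If volume loss was small and force, beat rate and shape are back at baseline, I'd finish the run and report the incident with the data. If they lost much more or stay weak, treat everything after day 29 as exploratory. Either way, your data up to Friday stand. What you've lost is the later comparison of soft with stiff, because even the surviving stiff cells had a different exposure. I'd start the next differentiation now if you need that endpoint.

Next time, put gels only in the inner eight wells, mix the stiffnesses across positions and plates, and fill the outer sixteen with sterile PBS or water. Use about 1 mL of medium per well, keep plates away from the fan and door, and top up the tray every Friday. Check the door seal too if the tray emptied unusually fast. Weighing a plate after feeding and again before the next feed gives you an easy early warning, since each gram lost is a millilitre of water.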